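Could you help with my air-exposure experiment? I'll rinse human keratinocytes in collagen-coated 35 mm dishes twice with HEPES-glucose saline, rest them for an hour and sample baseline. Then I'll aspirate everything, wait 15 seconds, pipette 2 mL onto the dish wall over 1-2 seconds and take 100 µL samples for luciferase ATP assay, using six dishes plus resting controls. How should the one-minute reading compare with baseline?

Keratinocytes release ATP readily when their surface is disturbed, and draining the dish passes an air-liquid boundary right across them. They hold millimolar ATP inside, while rested bathing fluid usually contains only nanomolar amounts, so releasing a tiny fraction gives a clear signal. Your hour of rest should let most of the ATP released by rinsing decay.

The main thing to weigh is that aspiration and refilling also move fluid over the cells, which can itself release ATP. Adding 2 mL down the wall spares them a direct jet, and the flow lasts only a second or two, so I would expect it to contribute less than completely draining the surface does, although your resting controls cannot measure its share. In any case, it pushes the reading in the same direction. It bears on how much of the rise you assign to air exposure, but it would not reverse the comparison with baseline.

You also discard the baseline ATP when you aspirate, and surface nucleotidases will degrade some of what is newly released. For that to hide the response, the burst would have to be smaller than the low resting pool or be cleared almost immediately. Neither is likely, because clearance from 2 mL over a monolayer generally takes many minutes.

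You should therefore see the one-minute reading clearly above baseline, probably by severalfold or more as a rough estimate, while the resting controls stay about level. Keep the baseline volume at 2 mL and sample gently from the same position each time. If you want to attribute the rise specifically to air exposure, add dishes that get a similarly paced fluid exchange while the cells stay submerged.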